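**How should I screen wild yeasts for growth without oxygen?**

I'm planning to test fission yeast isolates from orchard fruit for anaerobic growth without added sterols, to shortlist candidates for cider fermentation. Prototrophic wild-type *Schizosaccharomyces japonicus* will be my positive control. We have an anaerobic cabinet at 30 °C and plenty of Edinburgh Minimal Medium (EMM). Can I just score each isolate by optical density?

**Best answer**

Most people would inoculate EMM from aerobic starters and see which tubes turn cloudy. That can mislead you both ways. Even oxygen-requiring *S. pombe* manages a few divisions after transfer. More seriously, your positive control may not grow. *S. japonicus* needs neither oxygen nor added sterols and can roughly match its aerobic rate in EMM at 37 °C, but in some labs it fails in anaerobic EMM. The discrepancy is unexplained. It is known for wild-type *S. japonicus* and may or may not extend to your isolates, so settle the medium with that control first.

1. Grow the control and viable *S. pombe* overnight in air, in EMM and in yeast extract with supplements (YES).
2. Preculture each in the cabinet at 30 °C in the same medium, purged of oxygen. Keep *S. japonicus* in aerobic EMM as well.
3. As exponential phase finishes, inoculate replicate tubes of fresh anaerobic medium, transferring *S. pombe* too. Score only growth after this transfer.
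4. If *S. pombe* carries on growing, check for oxygen and start again.
5. Otherwise, accept EMM if *S. japonicus* keeps growing in it. Replace it if only anaerobic EMM fails, including at the preculture stage. If other conditions fail too, check the stock, media and cabinet.

YES is the easy replacement. If you need a defined one, use yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Include everything even for prototrophs, since that is the established recipe. Both support anaerobic *S. japonicus* at 30 °C. Verify your choice in your cabinet.

Then screen the isolates through the same preculture and transfer, retest any defined-medium negatives in YES, and shortlist those that keep growing.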